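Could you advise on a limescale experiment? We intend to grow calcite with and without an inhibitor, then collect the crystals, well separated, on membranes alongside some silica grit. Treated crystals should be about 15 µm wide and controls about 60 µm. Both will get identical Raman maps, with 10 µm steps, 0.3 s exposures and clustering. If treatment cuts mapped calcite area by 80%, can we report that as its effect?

I would hold back that figure, because your groups differ in how much of each object lies near a boundary. Where detection needs a minimum signal and boundaries supply less, small objects lose a greater share of themselves than large ones. Identical settings then give unequal errors.

A control crystal would span about six steps and could keep a solid core. A treated one would span barely two and might go unassigned altogether. The inhibitor would look better than it is, and might seem to prevent crystals from forming when it only keeps them small.

Hurried Raman maps can underestimate microplastic number and especially area in this way, though laboratories do not all agree. Calcite scatters strongly and may fare better, so treat this as something to test.

Measure number and area on darkfield images, after checking the automatic outlines against hand-marked fields from both groups. Identify each object with a single longer spectrum near its middle; the 20 s used for plastics is a starting point. For one field per group, divide mapped area by confirmed optical area. A lower ratio with inhibitor would reveal the bias. Report the treatment effect from the confirmed optical areas.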